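How selective is a mutant built to be selective? I've been reading about a domain swap intended to stop cleavage of the fly receptor Robo3. Cleavage continues in cultured cells, but the receptor loses a partner that boosts its surface levels. Poor signalling could then be misread as a need for cleavage.

The gene regulator YAP has a comparable problem. Its S94A mutation, used to remove the partner TEAD, also weakens association with SRF, abolishing some mammary-cell responses that survive TEAD depletion. Both alterations hit a region with a second job, whose loss is charged to the first.

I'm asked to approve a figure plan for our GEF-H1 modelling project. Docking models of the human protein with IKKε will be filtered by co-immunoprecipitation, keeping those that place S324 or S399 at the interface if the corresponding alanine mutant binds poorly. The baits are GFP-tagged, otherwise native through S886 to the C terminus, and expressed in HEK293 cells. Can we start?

These alanines are my swap and my S94A. Contact is the advertised function, and keeping inhibition low is the second job. We could discard a correct model for leaving out residues that IKKε doesn't need.

Here the side effect is known to be phosphorylation. S399A sharply raises it at inhibitory S886 and abolishes detectable binding, while S324A does both more mildly. S886A recovers binding in each. Before starting, I'll add S886A and both doubles, for six constructs, and measure phospho-S886 and IKKε per precipitated bait. No residue becomes a docking restraint unless its double also binds worse than S886A alone and folds properly.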